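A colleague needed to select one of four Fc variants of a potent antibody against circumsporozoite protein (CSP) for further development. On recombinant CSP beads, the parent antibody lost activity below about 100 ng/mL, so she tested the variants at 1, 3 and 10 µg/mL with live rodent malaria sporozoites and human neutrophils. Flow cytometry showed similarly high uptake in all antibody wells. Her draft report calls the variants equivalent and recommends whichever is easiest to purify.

The recommendation should wait, because all three doses probably sit on the plateau. Beads can make an antibody look much weaker than it is on live sporozoites, where a few ng/mL may give robust uptake. Microgram doses can also kill parasites directly. She should repeat each variant in six fivefold steps from 125 to 0.04 ng/mL, holding volume and parasite number constant and including a no-antibody control. That range is an extrapolation, so she should shift it until it brackets each curve's midpoint, then compare the variants there.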